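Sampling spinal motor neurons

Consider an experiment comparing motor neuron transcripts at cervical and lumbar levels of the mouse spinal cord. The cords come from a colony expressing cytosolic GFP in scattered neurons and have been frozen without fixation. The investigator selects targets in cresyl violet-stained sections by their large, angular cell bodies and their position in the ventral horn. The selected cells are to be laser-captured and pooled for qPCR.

Freezing and thawing damage cell membranes, so a marker can guide capture only if it remains in the section afterward. Cytosolic GFP is quickly lost when unfixed sections are air-dried. An investigator who relies on fluorescent dendrites therefore needs a fluorophore fused to a multipass membrane protein, such as ChR2-YFP. In this example, however, contrast comes from a stain applied after sectioning. GFP plays no part in selection, and conventional brightfield capture is the right procedure.

1. Cut sections about 10–12 µm thick with clean, RNase-free tools. Mount them on slides suited to the instrument and store them frozen until needed.

2. Process one slide at a time. Fix it briefly in cold 70–75% ethanol and stain it with cresyl violet prepared in ethanol. Keep exposure to water short, because tissue RNases become active in aqueous solutions.

3. Dehydrate for 30 seconds each in 75%, 95% and 100% ethanol. Clear for one minute in xylene and let the solvent evaporate in a fume hood.

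4. Locate the ventral horn and capture the large, darkly stained somata. Apply the same selection criteria at both spinal levels, since a shift in the cells chosen could masquerade as a change in expression.

5. Lyse each batch within about an hour. Gather a few hundred profiles per sample, combining lysates from the same animal and level on one extraction column. Amplify with a low-input kit before qPCR.

6. Confirm identity by checking that choline acetyltransferase mRNA is enriched relative to dorsal horn tissue. Some glial RNA is expected, because cells overlap within a section. Assess RNA integrity on a larger piece of identically processed tissue.

Finally, compare normalized cervical and lumbar expression within each animal. Any fading of the green signal along the way has no bearing on this result.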